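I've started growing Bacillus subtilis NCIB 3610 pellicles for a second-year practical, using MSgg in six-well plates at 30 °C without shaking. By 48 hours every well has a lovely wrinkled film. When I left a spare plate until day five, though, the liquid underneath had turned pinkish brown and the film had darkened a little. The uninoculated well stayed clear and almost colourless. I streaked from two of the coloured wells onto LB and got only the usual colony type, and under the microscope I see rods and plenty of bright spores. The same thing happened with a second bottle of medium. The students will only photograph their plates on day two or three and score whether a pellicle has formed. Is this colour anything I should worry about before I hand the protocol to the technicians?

No, this is nothing to worry about. The colour is almost certainly pulcherrimin, a reddish iron-containing pigment that NCIB 3610 normally makes in MSgg. The cells secrete pulcherriminic acid, which binds the ferric iron in the medium, and the colour builds up as the culture ages. Old, sporulating cultures can also produce some brown pigment, which would add to the darkening.

Your checks all fit a healthy culture. The blank stayed clear, the streaks gave a single colony type, and a second bottle behaved the same way. Plenty of bright spores is just what you would expect in a five-day pellicle.

Hand the protocol over as it is, with a line such as "A pink or brown colour may develop in older cultures and is normal, so score only whether a film covers the surface." Keep the iron at its usual level, since it supports good pellicle formation. It would help the technicians to have photographs from days two, three and five, alongside an uninoculated well, so that nobody discards good plates as contaminated.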